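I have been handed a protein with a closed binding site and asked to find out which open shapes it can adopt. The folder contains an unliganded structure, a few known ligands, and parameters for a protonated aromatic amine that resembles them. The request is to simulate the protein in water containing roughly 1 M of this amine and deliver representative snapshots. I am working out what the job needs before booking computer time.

Open snapshots arise when individual probes reach the site and hold its side chains apart. My sampling therefore depends on the free concentration, which could be well below 1 M if the rings pile together. I cannot count on protonation to prevent that, particularly with so many counterions screening the charge.

I will budget for a correction, but begin with an unmodified run. If I see persistent clusters and a large ring-centre g(r) peak around 3.5–6 Å, each ring gets a central, chargeless dummy site. I will assign a 12-6 Lennard-Jones interaction between dummies, with ε = 0.0001 kcal/mol and Rmin = 12 Å. Amber wants half that distance, so I enter 6 Å. All cross terms must be zeroed with ParmEd's changeLJPair, since I still want probes to touch protein and water normally.

Then I will verify that the peak is gone and g(r) settles near one, and drop the frames from before mixing.

These numbers have little testing behind them, so that verification matters. I should also mention in my handover that the repulsion may exclude poses with two probes in one pocket.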